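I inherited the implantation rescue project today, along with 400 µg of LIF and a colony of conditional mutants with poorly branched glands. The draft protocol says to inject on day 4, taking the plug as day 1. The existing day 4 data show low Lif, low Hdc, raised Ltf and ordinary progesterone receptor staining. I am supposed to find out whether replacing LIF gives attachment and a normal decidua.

At 50 µg each, I have eight doses. The Hdc and Ltf values bother me. If progesterone priming is merely slow, I could spend everything a day early and call a rescuable line hopeless.

Profiling costs no protein, so I'll begin with Ihh, Hdc, Fst and Ltf in day 4 and day 5 mutants against day 4 controls. I can't assume the one-day delay known from a single other line. If my targets never catch up, later dosing probably won't work either.

Assuming day 5 matches, I'll inject intraperitoneally at 09:00 that day and check blue bands and COX2 on day 6. Vehicle-treated mutants collected alongside will reveal spontaneous attachment. I'll keep some rescued females until day 7 to compare Bmp2, Wnt4 and vessel distribution with day 6 controls.

Weak decidua would justify ordering more LIF to test longer priming in diapause. Both genotypes would need ovariectomy on day 4 morning, 2 mg subcutaneous progesterone daily from day 5 through collection, and 25 ng subcutaneous estradiol plus 50 µg LIF on day 9. I'd check attachment on day 10 and decidua on days 11 and 13, making no claim about term.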